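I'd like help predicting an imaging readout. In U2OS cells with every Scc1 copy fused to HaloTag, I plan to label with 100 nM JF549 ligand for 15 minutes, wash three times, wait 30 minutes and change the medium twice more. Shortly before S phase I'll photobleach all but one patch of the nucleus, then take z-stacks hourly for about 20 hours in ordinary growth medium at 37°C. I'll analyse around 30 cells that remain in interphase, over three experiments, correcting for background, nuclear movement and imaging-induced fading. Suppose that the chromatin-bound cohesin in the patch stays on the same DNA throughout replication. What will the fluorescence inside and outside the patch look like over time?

The patch should keep its bound signal, but the bleached region will probably brighten over the hours, reducing the contrast even though that cohesin never moves.

Initially, unbleached soluble cohesin will spread through the nucleus, dimming the patch somewhat and raising the surroundings slightly. The slower problem is that cells make a lot of new Scc1-Halo over 20 hours, and nothing in your medium stops it from binding leftover JF549.

Would enough survive your washes? They clear the medium well, but dye retained in cells and on the dish can leach back. HaloTag reacts rapidly and irreversibly, so roughly 10 to 100 pM, a thousandth or less of your labelling concentration, could label appreciable protein over many hours. New fluorescent cohesin would then load throughout the nucleus. Your background and fading corrections would not remove this signal.

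Expect a rising outside curve and a patch that holds or gains intensity while becoming less distinct. The absolute difference between them should persist better than their ratio, but the recovery could easily be mistaken for exchange during replication.

Add a large excess of nonfluorescent HaloTag ligand, roughly 10 to 100 µM, after labelling and keep it present throughout. Bleach some whole nuclei to confirm that they stay dark. With new labelling blocked, you should see a persistent bright patch against dim surroundings, changing shape somewhat as the chromatin moves.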